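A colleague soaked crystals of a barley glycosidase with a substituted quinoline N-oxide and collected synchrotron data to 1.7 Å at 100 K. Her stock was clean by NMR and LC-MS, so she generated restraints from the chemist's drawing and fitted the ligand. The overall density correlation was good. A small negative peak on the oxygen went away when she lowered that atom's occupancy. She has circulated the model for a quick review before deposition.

The model needs another check. Lowering the occupancy assumes the oxygen was lost, but it may have moved from nitrogen to carbon, most likely giving the 2-quinolone. This can apparently happen during collection, although the evidence is thin and the frequency unknown. Clean spectra describe only the stock, and either isomer can correlate well overall.

She should remove the ligand and site waters and calculate a simulated-annealing omit map. After orienting the ring by its shape and substituents and excluding a flip, she should find which atom carries the oxygen density. With the N-oxide refined at uniform occupancy, a positive peak 1.2–1.4 Å from a neighboring carbon, alongside her negative peak, suggests migration. The negative peak alone suggests loss.

If migration looks plausible, she should refine both isomers identically with separate restraints and compare local difference peaks, oxygen B-factors relative to the ring, and hydrogen-bond partners. R-free cannot decide. She should deposit the supported species under its own chemical definition and report what she added. If the map is ambiguous, she should keep the N-oxide and state the doubt.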